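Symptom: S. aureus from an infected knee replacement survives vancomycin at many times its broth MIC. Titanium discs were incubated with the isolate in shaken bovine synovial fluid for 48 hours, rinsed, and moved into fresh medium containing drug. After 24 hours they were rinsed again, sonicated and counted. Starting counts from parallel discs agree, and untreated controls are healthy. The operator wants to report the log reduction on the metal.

Diagnosis: Poor killing in synovial fluid calls for a look at dosing time when the target is free-floating aggregates. These enlarge during incubation, so the schedule decides which size meets the drug. From 10^5 CFU/ml, shaken S. aureus forms 5–30 µm aggregates in about 6 hours and visible clumps by about 9, and the two may respond differently. Results are mixed between labs, so anyone testing suspended aggregates should check that timing by imaging.

Here, the discs were rinsed and transferred before exposure, leaving the floating population behind. The counts describe attached biofilm, to which the aggregate timetable does not apply. Survival well above the broth MIC is expected for such growth.

Action: Keep the 48-hour protocol and analyse it as usual. Subtract the mean log10 CFU per treated disc from the mean log10 CFU per disc at dosing. A difference of 3 corresponds to a 99.9% reduction. Report the result with its variability, the untreated controls and the detection limit, stating that it applies to 48-hour biofilm on titanium.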